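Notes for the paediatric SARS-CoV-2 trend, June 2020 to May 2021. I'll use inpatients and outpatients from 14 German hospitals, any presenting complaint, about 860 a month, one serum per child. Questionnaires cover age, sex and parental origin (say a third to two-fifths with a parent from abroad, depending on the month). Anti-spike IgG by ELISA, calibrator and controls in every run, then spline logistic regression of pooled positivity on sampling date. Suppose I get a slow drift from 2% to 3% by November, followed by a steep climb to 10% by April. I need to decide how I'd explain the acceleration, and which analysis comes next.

Anti-spike IgG appears about two to three weeks after infection and usually persists for months, so positivity approximates cumulative infection with a short delay. The slope therefore reflects recent incidence. Here it goes from about 0.2 percentage points a month before November to about 1.4 afterwards. Almost no children were vaccinated by April, and a steady false-positive rate would lift the baseline without bending the curve.

Each month contains different children, so could a changing mix produce the climb? The share with a parent from abroad moves by only about seven points. Even if their prevalence were ten points higher than everyone else's, pooled positivity would move by about 0.7 points, a tenth of the winter rise. Age is similarly limited: a generous twenty-point shift between age groups differing by five points in prevalence would contribute one point. Neither comes close to explaining seven. Nor does sampling noise, with about 26 positives a month becoming about 86.

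I'll explain the acceleration as a real increase in infections among these children. Its timing fits Germany's large autumn and winter wave after a quiet summer, allowing for seroconversion, with the start of the spring wave contributing by April.

Next I'll compare the fitted curve with cumulative notified paediatric cases in the hospitals' regions, lagged by two to three weeks. That will show how closely the timing agrees and give a rough estimate of infections per reported case.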